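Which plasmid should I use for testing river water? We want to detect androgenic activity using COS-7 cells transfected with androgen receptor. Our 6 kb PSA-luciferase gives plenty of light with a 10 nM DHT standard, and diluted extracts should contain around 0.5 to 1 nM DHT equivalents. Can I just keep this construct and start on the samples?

You risk calling active samples clean. Sensitivity depends heavily on the promoter, however tightly DHT binds. PSA output can collapse to nearly background between 10 and 1 nM. Try two hormone response elements plus a TATA box, which can respond strongly at 1 nM. Experience varies between labs, so first test both constructs with vehicle and 0.1, 0.5, 1, 3 and 10 nM DHT in blank extract. Choose the one that clearly exceeds vehicle in your expected range, and recalibrate for other androgens you hope to detect.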